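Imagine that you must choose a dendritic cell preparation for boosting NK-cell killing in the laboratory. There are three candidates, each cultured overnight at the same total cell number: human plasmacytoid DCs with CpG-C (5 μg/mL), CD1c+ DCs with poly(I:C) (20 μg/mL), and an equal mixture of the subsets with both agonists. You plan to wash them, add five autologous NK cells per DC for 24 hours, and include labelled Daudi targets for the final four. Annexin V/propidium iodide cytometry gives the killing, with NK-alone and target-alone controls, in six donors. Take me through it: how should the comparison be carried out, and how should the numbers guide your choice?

Overnight, plasmacytoid DCs release a burst of type I interferon, while CD1c+ DCs mature and make some IL-12. Washing removes those cytokines, and interferon output will have waned. The NK cells nevertheless meet mature DCs offering contact signals and residual secretion for 20 hours before targets arrive. This may understate the early potency of plasmacytoid DCs, but it fairly tests each preparation as it would be used.

The mixture also experiences two agonists, so an advantage need not reflect crosstalk. That matters for mechanism, but it cannot invalidate a choice between complete preparations. Giving each subset both agonists is necessary only to explain the advantage.

Wash all preparations identically and promptly, count viable DCs, and keep the NK-to-Daudi ratio constant and below saturating killing. Gate on labelled targets, counting those positive for annexin V or propidium iodide as dead. Calculate specific killing as 100 × (sample death − target-alone death)/(100 − target-alone death), using percentages, then subtract each donor's similarly corrected NK-alone value.

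Choose the preparation with the largest consistent within-donor gain. The mixture is a plausible winner because its signals are complementary, but if a single subset performs about as well, take the simpler preparation.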